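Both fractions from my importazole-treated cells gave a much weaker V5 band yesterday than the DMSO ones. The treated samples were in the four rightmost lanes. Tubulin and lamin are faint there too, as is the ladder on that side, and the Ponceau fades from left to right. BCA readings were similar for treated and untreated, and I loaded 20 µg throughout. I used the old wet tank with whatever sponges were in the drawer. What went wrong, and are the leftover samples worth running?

The transfer was almost certainly uneven, and yes, your leftovers are worth running. Importazole can't fade the ladder, so that points to the blot rather than the samples.

The likeliest cause is flattened or mismatched sponges giving poor contact on the right. Use new ones, or add filter paper until the cassette closes snugly, and roll out each layer. Less likely are a warped cassette or a damaged electrode wire, so inspect both, and make sure buffer covers the whole sandwich. If you kept the gel, Coomassie staining may show more protein left on the right.

If sample is scarce, first transfer a gel with ladder at both edges and in the middle. Should it still fade with new sponges, borrow another tank and cassette.

Then rerun 20 µg per lane, with DMSO and treated samples side by side for each fraction so a gradient can't mimic a drug effect. Transfer in fresh, cold buffer, typically at 100 V for 60 to 90 minutes with an ice pack, and check that the Ponceau is even before blocking. Don't quantify yesterday's blot, since normalizing to tubulin or lamin won't reliably correct it.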